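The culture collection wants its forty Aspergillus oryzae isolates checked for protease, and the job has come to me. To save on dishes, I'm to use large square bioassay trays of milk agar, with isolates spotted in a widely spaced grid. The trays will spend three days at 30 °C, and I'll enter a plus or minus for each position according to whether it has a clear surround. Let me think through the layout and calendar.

A tray won't change how this fungus behaves. It covers its halo as it grows at 30 °C, so some of my day 3 minuses could be producers. Obvious clearing earns a plus immediately, but blank positions need more work.

That means booking cold room space. After the three warm days, I'll ink the colony margins on the base and leave the trays at 4 °C for seven more, then note colony and clearing widths. I can't claim this beats looking sooner or chilling for some other period, but it is a practical way to get readable halos.

The recipe matters for faint producers, which may clear milk only when nitrate is omitted. I'll use Czapek-Dox with its sodium nitrate swapped for 1% skim milk, and 1,000 conidia per position. Each tray gets a known producer, an empty position, and enough room to keep neighbouring zones apart.

Growth past my ink lines or a blank positive control will send that tray's isolates to supernatant assays. Weak producers can stay hidden even on a good tray, so I'll confirm every remaining minus in supernatant before it enters the catalogue.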